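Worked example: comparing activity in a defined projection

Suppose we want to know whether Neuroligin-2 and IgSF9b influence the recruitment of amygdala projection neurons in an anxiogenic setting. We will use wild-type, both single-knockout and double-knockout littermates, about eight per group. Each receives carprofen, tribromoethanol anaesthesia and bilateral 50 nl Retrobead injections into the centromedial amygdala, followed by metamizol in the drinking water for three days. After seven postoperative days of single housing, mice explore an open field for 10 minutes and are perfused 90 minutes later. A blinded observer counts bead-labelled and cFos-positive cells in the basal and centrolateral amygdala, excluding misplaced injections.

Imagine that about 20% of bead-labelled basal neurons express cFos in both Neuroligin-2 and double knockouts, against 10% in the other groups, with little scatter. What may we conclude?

The pattern suggests an effect of Neuroligin-2 loss that persists without IgSF9b. For that reading to be wrong despite littermate controls and verified injections, something would have to double the labelled fraction selectively in both groups lacking Neuroligin-2.

One candidate is the perioperative treatment. Anaesthesia, pain and analgesics can all alter cFos, and tribromoethanol can irritate the peritoneum. However, cFos protein turns over within hours, surgery was a week earlier, and metamizol ended four days before testing. A lingering effect would have to be both large and genotype-specific, which is unlikely in mice that have recovered normally.

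A second is tracer sampling. Beads spreading beyond the centromedial amygdala could label a different population, and a roughly correct injection site might conceal this. Yet Retrobeads diffuse little, the volume is small, and expressing cFos as a fraction of labelled cells largely removes differences in uptake. Placement variation should produce scatter, rather than a tight twofold split that follows genotype.

The step least visible to these controls is the assignment of cFos to the open field itself. Knockouts might have higher resting activity or respond more to isolation and handling. Resting cFos in the basal amygdala is usually low and novelty induces it strongly, so a baseline gap of ten percentage points is the less likely explanation. Home-cage groups would be needed to claim that the difference is specifically evoked, but the comparison under these conditions holds either way.

The supported conclusion is that Neuroligin-2 loss roughly doubles the fraction of centromedial-projecting basal amygdala neurons expressing cFos after open-field exposure. IgSF9b deletion has no evident effect alone and does not reverse the increase. If double knockouts proved less anxious, that rescue would probably arise downstream of these neurons or in a parallel pathway. The counts do not show that this projection causes anxiety, or that Neuroligin-2 acts within the labelled cells.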